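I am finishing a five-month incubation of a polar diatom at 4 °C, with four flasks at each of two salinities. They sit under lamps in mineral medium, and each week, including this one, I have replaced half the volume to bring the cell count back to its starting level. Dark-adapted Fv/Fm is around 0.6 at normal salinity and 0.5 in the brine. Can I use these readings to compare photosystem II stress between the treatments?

Go ahead and compare Fv/Fm between the salinities in the usual way. The ratio can mislead when it is the only sign of activity in algae that have sat for a long time in storage or darkness, because variable fluorescence can outlast measurable electron transport. Your cells, however, are still doubling every week with light as their only energy source. They must be photosynthesising, so you need no further measurement to establish that.

Calculate Fv/Fm = (Fm − Fo)/Fm, where Fo is the minimum fluorescence after dark adaptation and Fm is the maximum during a saturating pulse. Use readings taken with the same dark period and instrument settings, at the same point in the dilution cycle. Average any repeat readings within each flask, so that you have four independent values per salinity, and report the difference between the means with a confidence interval.

If the interval supports a lower value in brine, describe it as reduced maximum photosystem II efficiency, consistent with salinity stress in growing cultures.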